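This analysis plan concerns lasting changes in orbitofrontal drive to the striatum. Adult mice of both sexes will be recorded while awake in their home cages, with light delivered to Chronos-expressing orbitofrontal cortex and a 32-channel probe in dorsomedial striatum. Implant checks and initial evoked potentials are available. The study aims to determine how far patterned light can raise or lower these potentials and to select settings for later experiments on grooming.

Validate every induction protocol against time-matched controls in these mice before adopting it. Choosing settings from slice results is insufficient, because they work in some awake preparations and have essentially no effect in others. In this pathway, we expect little change from theta-burst or 5 Hz and marked depression from sustained 60 Hz. These expectations need checking, as the evidence is slim and laboratories report differing outcomes.

Mice will be randomized to four arms. The theta-burst arm will receive four pulses at 50 Hz per burst, ten bursts at about 10 Hz, and ten repeats. The others will receive 5 Hz for 15 minutes, 60 Hz for five minutes, or test pulses alone. Control recordings will cover matching time windows to account for drift.

Test pulses will last 15 ms and recur at 0.2 Hz for 30 minutes on each side of induction. Power will be set in advance for reliable responses, at approximately 8–30 mW.

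The response is defined as peak-to-peak amplitude in the 100 ms after a pulse. A channel qualifies if this significantly exceeds its amplitude in the preceding 100 ms during baseline. Each one-minute bin will be expressed as 100 × amplitude / mean baseline amplitude.

The primary outcome is each arm's change minus the control change, with a 95% confidence interval. Channels will first be averaged within mice so that correlated recordings do not inflate significance. Only protocols that clearly separate from controls will advance.

Null results will be interpreted after confirming evoked spiking and a modifiable response. The 60 Hz arm is the positive control for depression, and cocaine (20 mg/kg, intraperitoneal) is the control for acute enhancement. Locomotion will be tracked because 60 Hz alters speed.

This design cannot separate pulse count from pattern or synaptic change from cortical excitability, and it cannot exclude small or delayed effects.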